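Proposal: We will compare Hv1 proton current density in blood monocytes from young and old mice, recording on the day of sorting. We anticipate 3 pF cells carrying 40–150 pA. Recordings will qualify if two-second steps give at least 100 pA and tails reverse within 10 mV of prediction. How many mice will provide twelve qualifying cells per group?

Review: The count depends on a definition of "qualifying" drawn from ideal specimens. Such definitions omit real but imperfect ones and leave a flattering remainder. Likewise, counting only perfect sequence matches misses phosphorylation sites that a motif antibody actually detects.

Your imperfect specimens are the low-current cells. Excluding them would inflate both means and could hide an age difference, however many mice you used.

In tumor monocytic suppressor cells, similarly small currents leave tails too leak-contaminated for reliable reversal, and long steps seem poorly tolerated. I suspect the same here, so pilot another approach. Ramp from −60 to +150 mV over two seconds, subtract each sweep's linear leak, fitted from −60 to −30 mV, and read near +145 mV. Establish identity by reversible suppression in acidic bath and inhibition by the Hv1 blocker ClGBI at 200 µM. Check how many confirmed cells your original rule rejects, then calculate mouse numbers from the yield and between-animal variation of all confirmed recordings.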